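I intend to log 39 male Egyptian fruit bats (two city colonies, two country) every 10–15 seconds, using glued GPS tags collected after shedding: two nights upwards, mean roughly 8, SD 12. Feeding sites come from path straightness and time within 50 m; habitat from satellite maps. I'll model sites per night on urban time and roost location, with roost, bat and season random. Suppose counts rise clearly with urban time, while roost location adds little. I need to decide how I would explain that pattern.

Your count responds to spatially separate pauses in flight, so I would first ask whether cities could produce more pauses on paper without any change in behaviour. Buildings can scatter GPS fixes, splitting one stop or making a path look tortuous. However, errors would have to approach 50 m repeatedly, whereas roughly 5–15 m is more likely. If this were the whole effect, the extra sites would be brief satellites of real ones or fall on roads and roofs. Separate, revisited trees joined by clear flights would not fit that account.

The radius could also merge neighbouring trees in a rural orchard. That matters for counting trees, but a bat staying in one orchard really is using fewer patches. Keep your claim at that scale.

Finally, roost location overlaps with urban time and is represented by only four colonies, so its small contribution cannot establish that origin is irrelevant. Country bats commuting into town are the informative cases: if origin governed behaviour, their counts would stay low there. Your uneven tracking lengths mean that a few bats will supply most of this within-animal evidence, so separate each bat's mean urban time from its nightly deviations.

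I would explain the pattern as site switching that follows where these males forage, with little evidence for an additional effect of where they sleep. If individuals also visit more sites on their more urban nights, you can call it behavioural flexibility. Scattered, varied plantings are a plausible cause, although distinguishing diet diversification from quicker depletion or disturbance would need information about the trees and feeding.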